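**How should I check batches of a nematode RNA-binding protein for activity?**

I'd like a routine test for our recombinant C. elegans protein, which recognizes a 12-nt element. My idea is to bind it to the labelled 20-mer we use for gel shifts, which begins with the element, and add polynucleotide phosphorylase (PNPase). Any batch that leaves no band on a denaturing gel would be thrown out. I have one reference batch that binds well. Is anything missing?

**Best answer:** Settle the RNA design before judging batches. Your probe has 8 nt after the element, and PNPase can digest a short site with such a tail even though it binds in gel shifts. You could end up throwing away good protein.

Order a version that stops 0–1 nt after the element. Reports from different labs disagree on this effect, so run both probes with your reference batch. Bind for 20 minutes on ice, digest for 30 minutes at 25°C in buffer containing magnesium and phosphate, and separate on a 20% denaturing gel.

Measure the full-length band against the same batch without PNPase, because preparations can bring their own nucleases. Include equal-mass BSA and nonbinding RNA controls, and adjust conditions if either leaves surviving RNA.

If the 20-mer survives or gives a protein-dependent fragment, keep it. If both probes are lost, judge batches by gel shift while you try less enzyme or a longer site. If only the short probe survives, make that your routine substrate.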